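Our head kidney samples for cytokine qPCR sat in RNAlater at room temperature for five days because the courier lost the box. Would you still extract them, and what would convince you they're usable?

Yes, I'd extract them, and I'd expect them to be fine. RNAlater is rated for about a week at 25°C, so five days is within range. The main exceptions are pieces thicker than about 5 mm, less than roughly five volumes of solution, or a box that got hot, since protection lasts only about a day at 37°C.

Put them at 4°C if you're extracting this week, or at -20°C otherwise. Start with four to six samples spread across the groups, including the largest pieces, alongside a properly stored sample if you have one. Blot off the RNAlater, homogenise 10 to 20 mg and include a DNase step, because head kidney is rich in DNA and easily overloads columns.

Integrity is what would convince me most. I'd be happy with a RIN of 7 or above, or two sharp ribosomal bands on a gel, plus a normal yield and a 260/280 near 2.0. A low 260/230 usually means salt carryover, which an extra wash or cleanup fixes. Then run two or three reference genes, looking for Cq values within about a cycle of your usual results at the same input, with clean no-RT controls. If intact RNA amplifies late, try diluting the cDNA tenfold, as head kidney melanin can inhibit PCR. A shift well short of 3.3 cycles points to inhibition.

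Samples with a RIN of 5 to 7 are generally still usable with amplicons under about 150 bp and random-primed cDNA, provided quality is similar across treatments. Below 5, I'd exclude or resample, because scarce cytokine transcripts are the first to drop below detection. Set that cutoff before you see the expression results.

If the box held all your groups, the delay should affect them alike. If it held just one treatment or time point, storage is confounded with biology, so be cautious about differences of twofold or less.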